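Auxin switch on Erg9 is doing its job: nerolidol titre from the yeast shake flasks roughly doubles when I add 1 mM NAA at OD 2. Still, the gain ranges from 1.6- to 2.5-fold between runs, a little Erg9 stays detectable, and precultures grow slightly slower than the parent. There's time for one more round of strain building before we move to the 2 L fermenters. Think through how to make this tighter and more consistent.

My best use of the last build is to replace wild-type OsTIR1 with OsTIR1(F74G) and induce with about 1 µM 5-Ph-IAA. Slow precultures suggest auxin-independent Erg9 loss, which would vary the inoculum and favour escapers. F74G removes most of that leak and avoids millimolar NAA, a weak acid whose uptake shifts with culture pH. I'll integrate one copy under the moderate ADH1 promoter, because the very strong TDH3 (GPD) promoter can increase the leak and, for some targets, leave more protein after induction.

First I'll compare growth and Erg9 levels in the tagged strain with and without TIR1. If both grow slowly, the tag or pathway burden is responsible, and an untagged producer will separate those. A tag problem calls for a longer linker or smaller degron, since Erg9's C terminus anchors it in the ER.

Residual Erg9 probably reflects continued synthesis, so in parallel I'll build a version with ERG9 under the HXT1 promoter, which turns down as glucose falls. That suits a glucose-limited feed, while copper-repressed CTR3 is better if glucose stays high. I'll choose on titre, because growing cells still need some ergosterol.

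Then I'll compare three clones of each on three days, using fresh precultures, medium buffered near pH 5.5 and a 10% dodecane overlay to limit nerolidol loss. Inducing at OD 1, 2 and 4 will show how much timing matters. If neither build wins, the current strain goes forward, and fermenter pH control may remove much of the scatter.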